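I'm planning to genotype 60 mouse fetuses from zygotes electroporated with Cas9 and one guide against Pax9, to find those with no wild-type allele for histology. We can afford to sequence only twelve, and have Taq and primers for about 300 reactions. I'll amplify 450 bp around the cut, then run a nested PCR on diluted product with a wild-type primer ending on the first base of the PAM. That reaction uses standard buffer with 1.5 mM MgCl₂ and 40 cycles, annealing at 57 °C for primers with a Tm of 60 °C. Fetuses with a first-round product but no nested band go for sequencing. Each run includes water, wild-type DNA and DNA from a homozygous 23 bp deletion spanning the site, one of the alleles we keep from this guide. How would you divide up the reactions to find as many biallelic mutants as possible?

A fetus from an electroporated zygote can carry several alleles, and many will probably be insertions or deletions of just a base or two. Cas9 cuts three bases before the PAM, so your wild-type primer reaches only four bases past the cut. A small indel leaves most of its binding site intact and, depending on the sequence, may still match its final base. Three degrees below Tm, with 40 cycles on already amplified template, I would expect Taq to extend some of those mismatches, though results differ between labs on how readily small indels amplify in standard buffer. Each extension creates a perfect template, so one such allele could make a fully mutant fetus look wild type.

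The 23 bp deletion cannot warn you of this, because it removes the site and should stay blank even under permissive conditions. Your controls could all look right while you select mainly fetuses with larger deletions and discard many of those you want. A trace of maternal tissue could cause the same loss, since a saturated reaction makes a little wild-type DNA look like a lot.

Errors in the other direction worry me less. Requiring a first-round product excludes failed extractions, the wild-type control reveals a failed nested mix, and sequencing checks whatever you select. Nothing checks the fetuses you reject, and repeating the same reaction would mostly repeat the mistake. I am fairly sure the spare reactions are better spent on discrimination, though the gain depends on which alleles this guide favors.

I would put about 80 reactions into tuning before screening any fetuses. Take the smallest sequenced indels among the other alleles you keep, ideally single-base changes, using DNA with no wild-type copy. Run them beside wild type and the 23 bp deletion at higher annealing temperatures, with greater template dilution and roughly 15 to 25 nested cycles. Include one part wild type in ten parts mutant, and choose conditions where that remains visible while the small indels stay blank, so that you still reject substantial wild-type mosaics.

Then use about 140 reactions for both rounds on all 60 fetuses, including controls, with a small indel in every run. Keep the last 80 for repeating blank and faint results, and sequence the twelve with a good first-round product and the weakest nested signal.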